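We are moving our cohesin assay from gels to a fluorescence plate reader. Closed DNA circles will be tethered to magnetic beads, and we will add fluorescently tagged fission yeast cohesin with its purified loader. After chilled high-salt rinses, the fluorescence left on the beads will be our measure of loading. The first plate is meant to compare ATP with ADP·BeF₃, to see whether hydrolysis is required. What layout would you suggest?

Include wells that get a warm salt incubation after the rinses. ADP·BeF₃ produces a gripping intermediate that encircles DNA outside the main cohesin ring and withstands cold high salt on closed circles. Your reader would count it as completed loading. Sixty minutes at 32°C in high salt removes it and leaves ATP-loaded cohesin bound.

Prepare ATP, analog and nucleotide-free reactions, rinse them cold, and divide each into three sets. Read one immediately. Give the second the full hour at 32°C, trying 500 mM NaCl wash buffer first. Leave the third on a separate plate on ice for that hour, in identical buffer. Remove the supernatants before reading, so that released protein is not counted.

Expect warming to lower the analog fluorescence while the ATP fluorescence holds. An analog drop on ice too means time in salt suffices. If both warmed signals drop, check for harsh conditions, loss from the beads or incomplete ATP loading. If neither does, the product is stable or the treatment too mild. Base your hydrolysis comparison on the warmed wells.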